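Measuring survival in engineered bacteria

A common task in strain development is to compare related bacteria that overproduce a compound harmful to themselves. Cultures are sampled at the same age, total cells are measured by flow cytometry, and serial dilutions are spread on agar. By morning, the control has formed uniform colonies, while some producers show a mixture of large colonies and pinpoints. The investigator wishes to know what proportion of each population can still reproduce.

The pinpoints are the telling detail. They suggest that cells resumed growth at different times, and that further colonies are still too small to see. Product-stressed cells can go on yielding new colonies for about five days, and the delay varies even between close relatives. Reading all plates on the same morning therefore confounds speed of recovery with survival. A slow strain may prove much the most viable, or may really survive poorly. Only its completed count can tell.

Begin with independent cultures, including a control expressing inactive enzyme, and plate several dilutions on nonselective agar. Keep them all, since a nearly empty plate may become the countable one. Hold uninoculated plates alongside to reveal contamination.

After a night at 37°C, for E. coli, mark each colony and record a provisional total. Move the plates to room temperature, protect them from drying, and mark additions daily. The decisive step is to continue until every strain has reached its own plateau. Allow at least five days, and take two consecutive days without additions as a working endpoint. Evidence for the five-day figure is limited, so establish the timing for each construct and culture age.

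Select plates with about 30–300 final colonies and, expressing dilution as a fraction, calculate:

CFU/mL = colonies / (mL plated × dilution)

Culturable fraction = (CFU/mL) / (total cells/mL)

The healthy control should approach one. Report time to plateau as a separate property of each strain. A membrane stain such as SYTOX Green is worth reporting too, but it cannot substitute for plating, because intact cells may never form colonies.

Finally, divide each overnight count by its final count. Early readings support a comparison only when these ratios are similar across strains. Where further incubation adds nothing, overnight counting is sufficient.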